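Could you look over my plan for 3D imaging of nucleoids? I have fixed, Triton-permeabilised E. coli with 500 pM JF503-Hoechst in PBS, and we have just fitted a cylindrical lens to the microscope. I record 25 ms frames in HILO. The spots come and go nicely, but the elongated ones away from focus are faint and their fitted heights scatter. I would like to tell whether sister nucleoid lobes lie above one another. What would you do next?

Replace the PBS with fresh 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, adjusted to pH 8.0 after the MEA goes in. Keep your probe concentration, and leave out oxygen scavengers.

Astigmatism spreads each spot over more pixels, so your height estimates need every photon. PBS seems sufficient because binding supplies the blinking, but JF503-Hoechst emits more per frame in this mixture. Expect something like twice the signal, which improves lateral precision by about a third under 1/√N scaling for N photons. Binding events last about as long as before, so thiol-induced dark states are no reason to hold back.

Measure the axial benefit yourself. Image one field in both buffers at identical settings, with at least three washes between them. Compare photons per frame, nearest-neighbour precision and height scatter within events before merging anything. Confirm that events have not shortened and that the localisation rate is steady.

Then collect 10,000–15,000 frames and merge consecutive localisations. Use the whole recipe, since MEA alone has not been shown to cause the improvement.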